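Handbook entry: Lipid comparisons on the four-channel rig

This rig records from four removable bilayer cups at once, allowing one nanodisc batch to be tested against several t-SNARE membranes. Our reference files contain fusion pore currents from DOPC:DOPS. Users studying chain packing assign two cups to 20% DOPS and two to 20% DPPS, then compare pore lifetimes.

Painting from decane is the usual first choice, but DPPS scarcely dissolves in it, and substituting DOPS eliminates the packing comparison. Treat all four cups as follows.

1. Suspend lipids in water at 30 mM to bypass the solubility problem.
2. Mix 5 µL with 1 µL of t-SNARE liposomes to supply protein.
3. Vacuum-dry this over the aperture for 60 minutes to deposit both.
4. Fill the cup with buffer and press its top, because dried lipid blocks the hole.
5. Fill cis and brush on plain decane, which helps hydrated lipid reseal.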